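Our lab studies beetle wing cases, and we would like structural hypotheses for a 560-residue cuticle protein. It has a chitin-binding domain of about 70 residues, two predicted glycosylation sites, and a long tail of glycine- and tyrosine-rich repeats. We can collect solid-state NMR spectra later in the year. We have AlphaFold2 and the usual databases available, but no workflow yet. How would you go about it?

I would plan around the tail, since it is long and chemically monotonous. Tools that retrieve similar examples often discount monotonous matches as uninformative. A model built downstream may then show nothing there, and an empty search gets mistaken for an empty database.

With silk repeats, ColabFold's default MMseqs2 search can produce almost no alignment and a coil prediction, probably through this kind of suppression. That has been shown for just one protein, so I can only suspect it for cuticle. If it applies, you would write off the tail without ever giving AlphaFold2 the available sequences.

Build two alignments from the unmasked protein, one with MMseqs2 and one from merged Jackhmmer searches of UniRef90, small BFD and MGnify. For the second, begin at 20% identity and 50% query coverage, but lower the coverage requirement if you lose homologues of the short chitin-binding domain. Compare depth at each residue, which will show whether the default missed the tail. Predict five models from each alignment, and look for a topology that returns in independent runs. Extra hits may share only composition, and AlphaFold2 can invent solenoids, so test any candidate's predicted chemical shifts against your spectra.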